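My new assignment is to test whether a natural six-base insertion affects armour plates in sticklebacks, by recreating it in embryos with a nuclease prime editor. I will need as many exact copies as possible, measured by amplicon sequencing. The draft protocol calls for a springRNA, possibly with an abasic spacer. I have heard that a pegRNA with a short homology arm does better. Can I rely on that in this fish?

The usual springRNA leaves many inserts with scaffold attached, and in zebrafish a spacer reduces those without detectably boosting exact copies. The products merely look cleaner. A short arm dependably gives severalfold more exact insertions in zebrafish embryos, but in sticklebacks it still has to earn my trust. I will order a pegRNA with a 13 nt arm, inject it alongside the matched springRNA, and sequence about ten embryos individually from each group. The armour experiment gets whichever guide gives more exact reads out of all reads.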